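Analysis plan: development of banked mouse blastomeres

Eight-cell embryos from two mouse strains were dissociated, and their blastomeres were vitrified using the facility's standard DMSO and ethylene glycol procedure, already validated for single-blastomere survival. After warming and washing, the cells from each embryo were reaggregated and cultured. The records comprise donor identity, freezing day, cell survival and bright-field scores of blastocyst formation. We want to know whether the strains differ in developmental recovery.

We will retain the standard freezing procedure and analyse the outcomes directly. Reducing cryoprotectant to the vitrification threshold matters when blastomeres are imaged frozen by electron tomography, where any excess lowers protein–solvent contrast and hinders particle alignment. These cells were warmed and washed before being scored by light microscopy, so that loss of contrast cannot affect our measurements.

The primary outcome will be blastocyst formation per original embryo. We will fit a mixed logistic model with strain and freezing day as fixed effects and donor as a random effect. Embryos with no surviving cells will count as failures, because excluding them would overstate recovery.

The secondary outcome will be the proportion of cells surviving warming. Its model will also include an embryo random effect, since sister cells are not independent.

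For both outcomes, we will report each strain's estimated probability and their difference, with 95% confidence intervals. Handling losses will be listed by strain, and the analysis repeated with those losses counted as failures.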